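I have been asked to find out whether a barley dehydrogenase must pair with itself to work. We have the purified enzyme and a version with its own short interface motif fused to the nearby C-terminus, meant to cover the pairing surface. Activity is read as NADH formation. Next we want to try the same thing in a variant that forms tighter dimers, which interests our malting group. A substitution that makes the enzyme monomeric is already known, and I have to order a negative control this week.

My first thought is to put that substitution in the tail. But in the dimer it damages both partners, whereas my tail would face an intact surface while tied right beside it. The uncapped fraction is 1/(1 + C/K), where C is the tail's effective concentration and K is its untethered dissociation constant. If C were 10 mM, even a feeble K of 1 mM would leave about 90% capped. My control could shut the enzyme down and make a real block look like fusion damage.

So I will order a scrambled motif with the same composition and linker, moving the key contacts out of register. I will assay unfused, native-tail and scrambled-tail enzymes at equal concentrations in the same buffer. The block is specific if the native tail inhibits and the scramble matches unfused enzyme.

The tighter variant needs its own comparison, since whatever strengthens its dimer may strengthen tail binding too. The evidence for all this comes from one unrelated protein, so I must see my scramble behave inertly before trusting it.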